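A blank lane in a kinase assay can come from a protein fragment that contains a perfectly good target. I've been reading that a smaller piece cut from within it may accept phosphate readily, possibly because the larger one folds wrongly. What I take from this is that extra material can conceal an ability, so a negative doesn't condemn everything inside it.

Now for my own cloning.

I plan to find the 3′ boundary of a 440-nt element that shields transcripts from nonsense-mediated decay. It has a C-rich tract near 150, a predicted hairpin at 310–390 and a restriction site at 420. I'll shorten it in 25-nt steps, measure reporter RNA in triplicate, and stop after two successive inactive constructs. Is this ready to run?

My stopping rule assumes that nothing shorter can work once something longer has failed. That breaks down whenever retained material masks the active part. My blank lane would be a construct ending at 365 or 340, with leftover hairpin standing in for the troublesome extra protein. It might mispair with the core, although that explanation is untested and I can't tell whether it will happen here. I would stop just short of the informative cuts and report too long an element. Triplicates would simply repeat the error.

So the plan needs changing: adjacent dead constructs don't show that I've removed anything essential. I'll order ends at 305, 298 and 290 from the outset, plus one that drops the next domain entirely. Merely avoiding the stem won't do, as cuts outside a hairpin can fail too. I'll scale activity between the no-element and full-length controls, and stop only when the deeper cuts stay inactive. My boundary will come from the shortest reproducibly active construct, preferably with active neighbours, however many longer ones fail.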